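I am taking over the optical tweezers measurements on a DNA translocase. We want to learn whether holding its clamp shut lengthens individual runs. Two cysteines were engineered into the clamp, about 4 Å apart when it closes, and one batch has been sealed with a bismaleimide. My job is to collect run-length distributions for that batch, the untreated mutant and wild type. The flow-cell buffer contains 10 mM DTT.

I should establish the unlocked control by titrating DTT beside the sealed batch, expecting long runs from untreated motors at first. Their neighboring cysteines can shut the clamp through a disulfide that our buffer may not break.

I will record all three proteins at 0, 10, 25, 50, 100 and 150 mM fresh DTT, seeking the lowest level where untreated runs fall to a plateau relative to sealed ones. Shortening in every batch would suggest general inhibition. Sparse evidence points above 50 mM, so I must measure it. That level stays in every channel, since washing it out could relock the clamp.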